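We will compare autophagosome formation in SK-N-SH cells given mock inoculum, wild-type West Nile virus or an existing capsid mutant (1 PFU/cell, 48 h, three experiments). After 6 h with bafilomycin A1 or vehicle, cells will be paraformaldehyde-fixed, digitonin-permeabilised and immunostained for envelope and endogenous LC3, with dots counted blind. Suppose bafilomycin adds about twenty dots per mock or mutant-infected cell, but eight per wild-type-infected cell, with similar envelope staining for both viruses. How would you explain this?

Let's start with what makes a dot. The antibody sees any concentrated LC3 that survives fixation and permeabilisation, whether it sits on an autophagosome or in a protein aggregate. Bafilomycin stops lysosomal destruction, so the extra dots represent material that would otherwise have disappeared during those six hours. That gives us roughly 3.3 dots per hour for mock and mutant, and 1.3 for wild type.

Could aggregates produce that difference? They are mainly a problem with overexpressed, tagged LC3, and we are staining endogenous protein. Infection might still create some, but standing aggregates appear in both vehicle and bafilomycin cells and cancel on subtraction. If autophagy were unchanged, we would see a higher baseline with about twenty dots still added. Aggregates would have to obscure or merge more than half of the new dots to leave eight, which is unlikely while the puncta remain readily countable.

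We should also ask whether wild type already blocks degradation, leaving bafilomycin less to do. That would shrink the increment, but after 48 hours we would expect a conspicuous backlog of dots in vehicle-treated cells, and totals with bafilomycin at least as high as mock. Reduced formation instead predicts a similar or lower baseline and a lower total with bafilomycin. Our existing counts will distinguish these, and nothing described so far suggests a backlog.

We would explain the result as wild-type virus reducing autophagic flux by about 60%, most likely by suppressing autophagosome formation through a capsid function that the mutant has lost. Similar envelope staining argues against the mutant simply infecting less well. We should report the vehicle and bafilomycin counts in envelope-positive cells alongside their difference, since a baseline without a backlog is what places the defect at formation. The counts do not identify which host factor capsid acts on.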